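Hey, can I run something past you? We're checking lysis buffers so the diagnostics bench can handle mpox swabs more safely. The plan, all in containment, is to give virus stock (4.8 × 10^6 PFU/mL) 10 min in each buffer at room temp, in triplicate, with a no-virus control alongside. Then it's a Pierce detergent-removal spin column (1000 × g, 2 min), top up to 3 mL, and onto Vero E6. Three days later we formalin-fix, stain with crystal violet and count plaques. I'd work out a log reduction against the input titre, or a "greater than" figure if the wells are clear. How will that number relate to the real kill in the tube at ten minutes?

Let's follow the virus from tube to plate. Our log reduction is the kill at ten minutes, plus any later kill, plus whatever we lose in handling.

We should look at the column first, because a trapped virion and a dead one both give no plaque, and the no-virus control can't distinguish them. The resin captures small detergent molecules, whereas a poxvirus, roughly 300 nm long, should mostly travel between the beads. Some will stick, but losing half adds only 0.3 log. To fake a four-log kill, the column would need to retain 99.99%, which is unlikely. As a rough estimate, we lose a few tenths of a log.

Then there is leftover buffer. The spin adds up to two minutes of contact, but removal and dilution to 3 mL should largely stop the reaction. Enough carryover to keep killing this fairly tough virus would probably also damage the Vero cells, which our no-virus control would show, provided it contains buffer and goes through the column.

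So we should expect the number to track the real kill reasonably well, with a small overestimate. Clear wells on healthy monolayers would mean real, multi-log inactivation. The "greater than" figure must use the amount actually plated: 100 µL of stock holds 4.8 × 10^5 PFU, giving a ceiling of about 5.7 logs if we plate everything, or 5.2 if we plate a third. Since this supports a safety claim, we should also put virus in PBS through a column and quote the final figure against that recovered titre.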